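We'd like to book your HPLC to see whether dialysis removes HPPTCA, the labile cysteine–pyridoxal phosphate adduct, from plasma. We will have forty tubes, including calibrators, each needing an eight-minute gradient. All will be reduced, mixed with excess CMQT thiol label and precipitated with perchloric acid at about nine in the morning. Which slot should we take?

The slot matters because your tubes will wait with active reagent in them, and unfinished chemistry carries on in a queue. Immunologists face a similar clock with cattle blood, whose neutrophils start dying within hours even in the refrigerator.

For HPPTCA, though, delay turns out to help. Leftover CMQT labels it slowly in acid, probably as its ring opens, while cysteine's peak hardly moves. A morning run would understate whichever samples went first, hiding or exaggerating removal by dialysis.

Book from half past two. Leave every acidified tube at room temperature for the five hours that the peak takes to grow, with no ice, neutralization or cleanup, and then centrifuge. The signal is then steady for at least 48 hours, so your sequence can run overnight.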